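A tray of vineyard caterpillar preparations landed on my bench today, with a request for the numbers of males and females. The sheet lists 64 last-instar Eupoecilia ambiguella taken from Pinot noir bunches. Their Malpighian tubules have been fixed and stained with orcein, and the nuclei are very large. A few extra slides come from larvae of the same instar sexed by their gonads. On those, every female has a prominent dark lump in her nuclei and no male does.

Late larvae of a grape tortricid make me pause, because the W chromatin that forms this lump does not always keep pace with the nucleus. In Lobesia botrana, a fully grown female larva can show almost nothing in her largest nuclei, and I would have to leave a blank slide unassigned.

But the sheet says Eupoecilia ambiguella. In this moth the body remains large and single at high ploidy, so big nuclei do not hide the females. The gonad-sexed larvae show that the same holds in this collection at this age. I have no reason to ask for younger caterpillars or to adjust the count.

I will work through the tray in the normal way, scanning plenty of nuclei along each tubule and comparing them with the known animals. Larvae that show the lump consistently go down as female. Those with properly stained nuclei and no lump go down as male. I will send back both totals, along with the female share of the 64.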